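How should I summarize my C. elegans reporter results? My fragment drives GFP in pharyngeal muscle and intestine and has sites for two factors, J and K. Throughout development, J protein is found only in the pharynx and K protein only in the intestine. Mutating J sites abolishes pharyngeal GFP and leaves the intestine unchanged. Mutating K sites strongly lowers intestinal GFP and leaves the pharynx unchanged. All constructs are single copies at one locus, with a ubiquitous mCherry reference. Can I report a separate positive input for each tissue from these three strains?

Yes. Comparing each single mutant with wild type answers your question.

There is a situation in which that reading misleads. When two factors occupy the same nuclei, one can be essential because it stops the other from repressing. The repressor's sites then look dispensable, and you only uncover their role when a double mutant restores expression. Your J and K, however, are never in the same cells. Pharyngeal GFP cannot be disappearing because K has been released to repress, since there is no K in the pharynx. The same reasoning applies to J in the intestine. You do not need a JK double mutant to interpret this pair.

I would analyze the strains this way.

1. Image all three at the same developmental stage, in the same sessions, with identical settings and no saturated pixels.

2. Outline the pharynx and intestine separately. Subtract background, using animals without GFP to estimate gut autofluorescence.

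3. Divide GFP by mCherry within each tissue. Avoid scaling each worm to its brightest region, because that can hide an overall decrease.

4. For each tissue, calculate the mutant mean minus the wild-type mean and give a confidence interval, treating each animal as one observation. Show the unaffected tissue too, since it demonstrates that the construct still works.

5. Check that your substitutions did not disrupt overlapping predicted or footprinted sites, or create an obvious new motif.

6. Report that the J sites are required for pharyngeal expression and the K sites promote intestinal expression, and draw one positive input in each tissue.

As with any site mutagenesis, those arrows describe the net contribution of the sequences in this fragment. Establishing which proteins occupy them, and how they act, takes independent evidence. For the summary you propose, your three strains are enough.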